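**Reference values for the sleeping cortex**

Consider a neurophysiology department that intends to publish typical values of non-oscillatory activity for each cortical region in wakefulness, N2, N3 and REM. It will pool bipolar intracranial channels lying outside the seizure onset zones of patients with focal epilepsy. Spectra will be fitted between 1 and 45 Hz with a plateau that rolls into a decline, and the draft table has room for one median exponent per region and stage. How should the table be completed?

The plateau in the fitted curve is the detail that matters. It makes this a knee model, log10 P(f) = b − log10(k + f^χ), whose exponent χ would yield nearly interchangeable entries for N2, N3 and REM. Knee frequency, k^(1/χ), distinguishes stages better, being highest awake and clearly lowest in N3. Refitting with k = 0 supplies a straight-line exponent, which separates all three sleep stages.

Before filling the table, compare the models in each stage by BIC = N·ln(MSE) + p·ln(N). Here N counts frequency bins, MSE is mean squared error, and p totals three per peak plus two for the line or three for the knee. Wherever the line scores lower, its exponent becomes the reference value.

Elsewhere, fit slopes well clear of the knee on both sides. Plateaus and matching upper slopes across sleep stages justify reporting a knee shift. Without that confirmation, mark the knee as descriptive and add both slopes where measurable.

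The department should widen its table to give knee frequency first, followed by both exponents, each named for its model.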